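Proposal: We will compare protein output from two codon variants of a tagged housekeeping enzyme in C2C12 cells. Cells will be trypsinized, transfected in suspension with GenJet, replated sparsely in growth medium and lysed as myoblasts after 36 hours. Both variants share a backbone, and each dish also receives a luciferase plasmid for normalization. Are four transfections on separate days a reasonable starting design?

Review: Uneven DNA uptake is the obvious objection, but the luciferase normalization covers it.

I paused longer over the handling, since cells that have just been detached and loaded with foreign material often perform demanding tasks badly. For C2C12, the vulnerable task is fusion. Suspension transfection with GenJet leaves few myotubes and little expression in them, possibly because it stresses cells that need close contact. Replicating such an experiment would only repeat the failure.

Your cells, however, are never asked to fuse. They stay sparse, remain in growth medium and are collected as myoblasts, so a shortage of myotubes costs you nothing.

Keep the manufacturer's suspension method. Four independent days is a sensible start. Split one suspension between the two variants each day, normalize to luciferase, and analyze the results as four pairs.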